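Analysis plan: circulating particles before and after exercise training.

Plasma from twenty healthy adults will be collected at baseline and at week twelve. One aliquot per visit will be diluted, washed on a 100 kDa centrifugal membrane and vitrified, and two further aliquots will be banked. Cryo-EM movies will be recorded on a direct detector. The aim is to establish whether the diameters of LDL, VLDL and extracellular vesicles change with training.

Endpoints will be assigned by preparation. The washed retentate still holds immunoglobulins, fibrinogen and some albumin, whose overlapping projections obscure LDL. Measuring every visible particle would undercount LDL and inflate the average diameter.

Retentate grids will serve for VLDL detection. They will pass if thin vitreous ice shows filled 30–80 nm spheres lacking a bilayer. Neither granularity nor the absence of distinct LDL or vesicles will fail a grid. Candidates of 18–25 nm will be recorded as putative and excluded from endpoints.

VLDL and vesicles will be sized from a banked aliquot after size exclusion on a 35 nm column. Because this removes LDL along with the background, LDL size will come from NMR on the remaining aliquot.

Pilot imaging will use 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å², and pilot counts will set image numbers. Vesicles will be segmented by their bilayers, measured with a Hough circle transform and checked against manual annotation. Counts will not be reported as plasma concentrations.

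The fraction of LDL missed is unknown, so masking will be checked by comparing equal LDL additions to buffer and retentate.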